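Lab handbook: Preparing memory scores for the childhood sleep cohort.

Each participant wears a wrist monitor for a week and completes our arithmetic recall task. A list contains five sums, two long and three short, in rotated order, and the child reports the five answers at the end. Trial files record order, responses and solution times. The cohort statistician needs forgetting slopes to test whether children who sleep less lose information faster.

1. Code each answer's own sum length. Children remember multi-step answers less well, although that work precedes retention.
2. Count the long sums following it. In our lists, high counts mostly accompany easier, short-sum answers, which flattens uncorrected slopes despite rotation.
3. Enter both in a logistic recall model with child, categorical position and session, so that the two costs are estimated separately.
4. Let both interact with sleep, and report the interaction with later long sums. Otherwise, a larger own-sum cost in short sleepers could masquerade as slower forgetting.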